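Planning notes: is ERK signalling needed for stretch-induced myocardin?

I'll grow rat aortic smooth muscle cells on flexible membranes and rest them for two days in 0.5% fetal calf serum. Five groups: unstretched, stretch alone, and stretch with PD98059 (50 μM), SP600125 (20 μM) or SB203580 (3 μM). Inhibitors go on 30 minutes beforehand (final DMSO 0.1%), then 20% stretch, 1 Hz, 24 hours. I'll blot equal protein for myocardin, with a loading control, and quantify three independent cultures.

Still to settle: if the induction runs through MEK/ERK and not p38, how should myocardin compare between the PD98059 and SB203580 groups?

The inhibitor groups carry DMSO and the stretch-alone group, as written, does not, so could the solvent pass for kinase inhibition? It would have to shift myocardin appreciably at 0.1%, a level smooth muscle cells generally tolerate well for a day. More to the point, the PD98059 and SB203580 groups get the same amount, so any solvent effect is shared and cannot explain a difference between them.

If induction runs through MEK/ERK and not p38, myocardin should be clearly lower with PD98059 than with SB203580. PD98059 prevents MEK activation and hence ERK phosphorylation, so that band should stay at or near the unstretched level, depending on how complete the block is. SB203580 inhibits p38 and leaves the ERK route working, so that band should rise about as much as with stretch alone. The SP600125 group separately asks whether JNK contributes.

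I'll normalise to the loading control and express each culture as fold change over its unstretched sample. The expected pattern is stretch alone ≈ SB203580 > PD98059 ≈ unstretched.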